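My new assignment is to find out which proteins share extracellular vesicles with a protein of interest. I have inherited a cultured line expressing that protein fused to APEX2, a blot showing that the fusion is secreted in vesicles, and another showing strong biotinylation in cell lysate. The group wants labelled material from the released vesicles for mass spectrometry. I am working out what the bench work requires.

The routine would be to dose the whole culture and collect vesicles afterwards, but that can leave them undetectably labelled while the cells look excellent. Neither inherited blot rules this out. Dilution may be responsible, although cells and medium could also consume peroxide or quench radicals.

So isolation has to precede the reaction. I will condition medium containing vesicle-depleted serum for about 48 hours, remove it and clear it (300 × g, 10 minutes; 2,000 × g, 20 minutes). Tenfold ultrafiltration and polymer precipitation will give me a pellet to label intact. It gets 500 µM biotin-phenol for half an hour, then 1 mm-gentle pipetting of H2O2 to 1 mM for sixty seconds. I will quench and wash in 10 mM ascorbate, 5 mM Trolox and 10 mM azide before lysing in RIPA with quenchers.

Could I stop at a concentrated suspension? That is untested, and I know of no minimum concentration, so I will keep the pellet. Nothing goes for mass spectrometry until its streptavidin smear clearly exceeds that of a matching pellet without peroxide.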